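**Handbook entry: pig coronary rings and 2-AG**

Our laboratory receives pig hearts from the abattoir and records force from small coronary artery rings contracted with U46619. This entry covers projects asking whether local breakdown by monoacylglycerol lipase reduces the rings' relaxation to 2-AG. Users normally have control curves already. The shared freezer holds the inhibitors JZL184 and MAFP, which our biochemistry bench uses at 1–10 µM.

Use only an inhibitor concentration that leaves the contraction intact, starting from 300 nM JZL184 or 30 nM MAFP.

1. **Incubate for 40 minutes.** Both compounds attach covalently, so inhibition grows with exposure. These conditions suffice to enhance 2-AG relaxation in rat mesenteric arteries, where higher concentrations reportedly cause relaxation themselves.
2. **Run inhibitor-only and vehicle-only contracted rings first.** Follow them for an entire curve's duration. The rat limits are weakly documented, and pig vessels in U46619 may behave differently.
3. **Dilute further if the inhibitor lowers force.** That loss would otherwise be scored as a response to 2-AG. Extra constrictor can repair the trace while leaving the interference in place.
4. **Record 2-AG curves from 1 nM to 10 µM with each inhibitor and vehicle.** Agreement between the inhibitors matters because MAFP acts on several hydrolases.
5. **If nothing changes, extend the incubation or measure enzyme inhibition.** Jumping to the biochemistry bench's concentrations risks a false positive. Any increase must pass step 2 again.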